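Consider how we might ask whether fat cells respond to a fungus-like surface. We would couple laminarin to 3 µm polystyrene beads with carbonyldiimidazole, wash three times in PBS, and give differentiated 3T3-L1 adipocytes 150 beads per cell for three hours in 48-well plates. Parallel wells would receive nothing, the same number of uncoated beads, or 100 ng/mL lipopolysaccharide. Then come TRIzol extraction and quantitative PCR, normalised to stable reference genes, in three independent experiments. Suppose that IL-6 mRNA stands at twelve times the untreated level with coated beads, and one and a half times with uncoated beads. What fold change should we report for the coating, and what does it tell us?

We might wonder whether 150 beads per cell injures the adipocytes enough to induce IL-6. However, the uncoated wells carry the same load and reach only 1.5 times the untreated level, so bead burden cannot explain a twelvefold rise. Three hours under a loose layer of nearly neutrally buoyant beads is also unlikely to kill many cells. We therefore take uncoated beads as our baseline and divide 12 by 1.5, doing this within each experiment to estimate the spread. We report an eightfold increase in IL-6 mRNA for the coating, which tells us that adipocytes mount an early inflammatory response to this coated surface, without identifying the component or receptor responsible.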